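To make amplified DNA glow, one method builds in uracil and then cuts it out, leaving pockets for a dye. I read that abundant uracil wins early, but a very small fraction ends up brighter, probably because crowded dyes quench each other and destabilise the helix.

Chemists tagging ketones in natural organic matter meet something similar. A large reagent excess yields almost as little as an underdose, for unknown reasons, so they improve conversion by waiting longer. I see a common pattern in these, with extra input eventually costing product.

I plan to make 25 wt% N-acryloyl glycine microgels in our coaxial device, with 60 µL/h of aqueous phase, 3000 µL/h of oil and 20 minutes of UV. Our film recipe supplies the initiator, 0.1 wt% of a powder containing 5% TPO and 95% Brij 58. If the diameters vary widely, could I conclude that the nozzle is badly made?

I too would be trusting one dose without knowing whether it lies past the peak. My powder corresponds to the uracil or tagging reagent, and uniformity to their signal. At 0.1 wt%, it gives small, scattered sizes, probably because its surfactant weakens the interface and promotes jetting. I could end up discarding a sound nozzle.

I should first try 0.001 wt%, which still cures 25 wt% monomer in about 20 minutes. That means 10 mg of a 0.1 wt% stock per gram of aqueous phase, with about 1 mL of illuminated tubing. At unchanged flows, a coefficient of variation below 10% across 100 particles would clear the nozzle. If FTIR shows leftover monomer, I will extend the exposure before raising the loading.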